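Reading quickly, I would take a normal PCR band from a fly's transposon excision line to mean a normal gene. Yet such a line can lack detectable protein, possibly through a small regulatory change far from the insertion site. Sorting by band size discards a useful mutant, or turns it into a control.

Then there are the small suppressor cells of mouse tumours. Their proton currents are so slight that leak drags the apparent reversal voltage toward zero, and limits suited to robust cells would probably reject many sound recordings. Both filters ask for something that one class of true cases cannot supply, so their mistakes fall on that class.

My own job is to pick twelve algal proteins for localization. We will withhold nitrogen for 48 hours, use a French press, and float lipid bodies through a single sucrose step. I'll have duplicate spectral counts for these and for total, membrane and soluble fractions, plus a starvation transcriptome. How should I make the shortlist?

Whatever I require here will act like the band size or the voltage limit, deciding who never gets examined. The tempting requirement is enrichment, calibrated on the major lipid droplet protein. But in such crude material that protein can be plentiful and unenriched against every control, perhaps because contaminants dilute it while stray droplets reach the controls. A strict cutoff would lose proteins like it, and one lowered to match it would exclude very little.

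Neither reading tells me what to use instead. That comes from limited experience with these fractions, which favours abundance. I'll require two peptides and detection in both replicates, divide counts by length, and normalise within each sample. The top 10% qualify automatically, alongside strongly enriched proteins. After removing obvious contaminants, I'll fill most slots in order of abundance, including a few unenriched proteins. Weak induction or a missing hydrophobic anchor will demote nobody. If staining shows intact droplets and the marker is abundant, I'll proceed whatever its ratio.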